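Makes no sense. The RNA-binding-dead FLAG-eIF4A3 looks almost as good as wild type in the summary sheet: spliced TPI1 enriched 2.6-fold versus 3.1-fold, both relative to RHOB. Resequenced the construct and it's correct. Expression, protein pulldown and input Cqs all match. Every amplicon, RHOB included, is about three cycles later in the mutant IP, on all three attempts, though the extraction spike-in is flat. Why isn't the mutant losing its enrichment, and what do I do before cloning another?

Your mutant very likely has lost most of its binding, and the normalization is hiding it. Three cycles later means about eightfold less RNA in the IP. With matching inputs and protein pulldown, and a flat spike-in, that is a reproducible loss of nearly 90%. Because RHOB falls along with TPI1, dividing one by the other cancels the effect.

RHOB is intronless, but eIF4A3 can bind intronless mRNAs too, generally more weakly than spliced ones. That varies with transcript and protocol, but RHOB isn't behaving as inert background here, since its recovery depends on eIF4A3's ability to bind RNA. The wild type may bind it directly, outside canonical junction complexes, or bring it down within larger mRNPs. Some binding could also occur after lysis. The remaining 2.6-fold could reflect a little residual activity, or simply TPI1 being stickier than RHOB in the background.

Don't clone anything yet. Replot all three experiments as percent input for each transcript, then show mutant relative to wild type, with the IP western alongside. Percent input is 100 times the input fraction times 2 to the power of (input Cq minus IP Cq). You should find the mutant at roughly 10 to 13% of wild type for both RNAs. Keep RHOB as a measured transcript and use the spike-in to correct for extraction.

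Next, run one FLAG IP from untagged cells beside both constructs to find the true floor for each amplicon, and check that RHOB in the wild type IP sits above it. If the mutant matches that floor, it is binding-dead within the limits of your assay. If it sits clearly above, blot the IPs for Magoh and Y14, since retained partners would suggest some complex still assembles. Only then, and only if you need a complete null, would I make another mutant.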